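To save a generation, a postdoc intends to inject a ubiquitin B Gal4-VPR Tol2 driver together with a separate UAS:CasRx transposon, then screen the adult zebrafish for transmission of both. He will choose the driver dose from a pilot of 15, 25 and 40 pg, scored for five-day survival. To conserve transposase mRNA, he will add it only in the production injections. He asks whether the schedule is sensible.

Survival after plasmid alone does not predict survival with transposase. This Gal4-VPR plasmid causes no visible toxicity by itself, but with Tol2 the expressed protein kills essentially all embryos by day five, even at his lowest dose. His pilot would approve a lethal mix.

He should pair a QF-VPR driver with QUAS:CasRx and a QUAS reporter. Most embryos tolerate that fusion, and early activation is similar. The pilot should use 15 and 25 pg of driver with 25 pg of transposase mRNA, scoring health and signal through day five. Very high doses are best avoided, as they make QF-VPR somewhat toxic too.

Founders will take work, and each line needs its brightness and knockdown measured. If one is healthy but weak, selection for few copies, the insertion site and promoter strength are all candidates, with no clear favorite. His first recourse then is to try heat-shock or tissue-specific QF-VPR, both of which support knockdown.

He should drop the plasmid-only pilot and reclone with QF-VPR.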